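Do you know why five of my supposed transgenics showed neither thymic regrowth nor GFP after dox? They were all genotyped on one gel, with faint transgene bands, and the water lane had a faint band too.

Most likely those five don't carry the transgene. A band in the water lane means their faint bands could be contamination or spillover, and noncarriers would show neither GFP nor regrowth.

Take fresh ear punches or stored tissue and repeat the PCR with new water, mix and primer dilutions, using filter tips away from the gel bench. Include a known positive, a wild type and water, and load the positive last, with an empty lane beside it. Test for the driver too if it is a separate allele.

- If they are negative and the controls behave, they were mistyped. Reclassify or exclude them based on the new genotype, and record why.
- If they carry the transgene but lack the driver, dox had nothing to act on, so check the parents' genotypes.
- If they carry everything, check the dox supply, especially if they shared a cage. Then measure transgene RNA in enriched thymic epithelium to look for silencing.
- If the water still gives a band, check its size to rule out primer dimer, then order fresh primers or send samples for commercial genotyping.

Retype every other mouse called from that gel as well, starting with any you are using as breeders.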